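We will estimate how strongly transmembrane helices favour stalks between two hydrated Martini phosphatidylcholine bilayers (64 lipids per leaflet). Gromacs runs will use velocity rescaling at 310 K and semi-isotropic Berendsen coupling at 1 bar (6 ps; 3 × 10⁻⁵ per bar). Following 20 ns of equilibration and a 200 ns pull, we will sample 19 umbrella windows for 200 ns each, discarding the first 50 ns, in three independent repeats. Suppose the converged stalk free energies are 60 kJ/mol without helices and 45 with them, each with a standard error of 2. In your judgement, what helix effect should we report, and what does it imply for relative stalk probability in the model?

Subtracting the two values gives me −15 kJ/mol, and combining independent standard errors gives √(2² + 2²), or about 2.8 kJ/mol.

I pause over Berendsen coupling, which gives the right mean pressure but suppresses box fluctuations, and a stalk does couple to membrane area. However, the box can still relax in each window, and both systems share the same treatment. The differential error is probably around kT or less, far short of the roughly six kT at stake. The small patch could also affect stalk energies through its periodic images, but much of that is shared too, so I take it as part of the model's definition.

I would report that the helices lower the stalk free energy by 15 ± 3 kJ/mol (standard error), at this patch size, hydration and helix content. With RT equal to 2.58 kJ/mol at 310 K, the equilibrium probability of a stalk relative to separate bilayers rises by exp(15/2.58), or about 340-fold, with one standard error spanning roughly 110- to 1,000-fold. Stalks remain rare in both systems, and this ratio describes equilibrium populations, so it does not by itself give a fusion rate.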